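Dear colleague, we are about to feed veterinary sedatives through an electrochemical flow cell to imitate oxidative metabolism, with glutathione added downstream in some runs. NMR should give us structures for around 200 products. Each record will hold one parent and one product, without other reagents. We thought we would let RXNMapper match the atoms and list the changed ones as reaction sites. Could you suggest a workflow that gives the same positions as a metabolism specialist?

Two structures do not state which atom became which, so every automatic site depends on an inferred pairing and a labelling rule. Both matter. For MetaQSAR's mammalian reactions, RXNMapper's changed atoms equal the expert sites about half the time. LocalMapper and maximum common substructure (MCS) alignment achieve two thirds, and MCS plus chemical rules, called AutoSOM, tops 90%. Your cell's products may or may not follow that ranking, so test before risking misplaced sites.

1. Remove products of several successive reactions yourself, since AutoSOM cannot recognise them.
2. Process about 100 pairs, including hydroxylations, with RXNMapper and MCS. Examine the maps behind every disagreement.
3. Retain RXNMapper if disagreements are scarce, remembering that both can miss a specialist's choice. Adopt MCS if it corrects faulty maps. Where both fail, try remapping with the omitted reagents, then annotate persistent failures manually.
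4. Where sound maps give poor labels, change the rules. Following AutoSOM, standardise charges and tautomers, then classify by gain or loss of non-hydrogen atoms. Handle glutathione first, labelling the atom bonded to its sulfur. Other gains label atoms with a new neighbour. Losses label the departing carbon at the break, or the atom left beside a departing heteroatom. Hydrolysed esters label the carbonyl carbon.
5. Treat everything else as complex. Label hydrogen or charge changes for identical skeletons, and otherwise changed environments after a looser MCS. Add symmetry equivalents throughout.
6. Have your specialist concentrate on complex cases and score 140 random records, separating exact, partial and neighbour-only matches. Near 90% accuracy, that gives a five-point margin at 95% confidence.

"What is behind the difference, and would your plan change if it were something else?"

One guess is that RXNMapper, trained mainly on balanced reactions, struggles when reagents are missing. Only the reagent retry leans on that guess, and manual annotation backs it up. Run the comparison and choose by the maps you see.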